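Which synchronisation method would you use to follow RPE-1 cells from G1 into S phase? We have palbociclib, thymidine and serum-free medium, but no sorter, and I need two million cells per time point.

I'd use palbociclib. RPE-1 cells arrest cleanly in G1 and release well after a short, low-dose treatment, and it scales easily without sorting.

1. Seed one 15 cm dish per time point with about 1.5 million cells. That should give at least two million at harvest while keeping them below roughly 60% confluence, as contact inhibition impairs release.
2. The next day, add 150 to 200 nM palbociclib for 24 hours. Avoid micromolar doses and arrests of two days or more, which cause poorer release, cell overgrowth and replication stress.
3. Harvest one dish as time zero. Wash the others three times with warm medium, then add warm complete medium. Residual drug and cooling both delay entry, so handle only a few dishes at once.
4. Collect every two hours up to 12 hours. Expect S-phase entry to begin at roughly four to six hours and spread over several more.
5. Pulse with 10 µM EdU for the last 20 to 30 minutes and check an aliquot alongside a DNA stain. If you have no analyser either, put a coverslip in each dish and score it by microscopy. Include an asynchronous control.

Before scaling up, try 100, 150, 250 and 500 nM in a six-well plate. Choose the lowest dose that leaves under about 5% of cells EdU-positive, and check that most enter S after washout. Blotting for phospho-Rb and cyclin A gives a useful second check.

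Serum withdrawal for 24 to 48 hours is better if you want to study exit from quiescence or must avoid CDK4/6 inhibitors. However, the cells start in G0, form cilia and enter S less synchronously, typically 14 to 20 hours after serum returns.

Double thymidine (2 mM for 18 hours, a nine-hour release, then another 17 hours) is useful for following progression through S into G2. It holds cells in early S with stressed forks, so you would miss the transition you want.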